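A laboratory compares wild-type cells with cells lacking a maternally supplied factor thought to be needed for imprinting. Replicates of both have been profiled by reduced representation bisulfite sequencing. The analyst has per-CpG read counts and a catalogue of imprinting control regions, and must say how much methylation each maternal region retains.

**1. Inspect the gaps and flanks of each region before scoring it. Why does this come first?**

Catalogued intervals may cover only pieces of the real differentially methylated region. Keeping only overlapping CpGs can remove almost every informative site. Plot all covered CpGs out to 1–2 kb before declaring a locus unassessable. Finding few significant sites does not prove that an imprint survived.

**2. What justifies changing an interval?**

Neighbouring CpGs must be near 50% in wild type and severely depleted across mutant replicates. Merge across gaps that behave this way, and lengthen edges through adjoining runs until the pattern or coverage ends. Adding a fixed margin everywhere risks diluting the score.

**3. How is the result calculated and checked?**

Freeze the boundaries, keep every CpG with at least 20 reads in all samples, and take the mean of 100 × methylated/total reads. Give scores and CpG counts before and after revision. Wild type should still be about half methylated. Support for this practice comes from few loci, and reusing samples can inflate loss, so verify key changes in separate lines.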